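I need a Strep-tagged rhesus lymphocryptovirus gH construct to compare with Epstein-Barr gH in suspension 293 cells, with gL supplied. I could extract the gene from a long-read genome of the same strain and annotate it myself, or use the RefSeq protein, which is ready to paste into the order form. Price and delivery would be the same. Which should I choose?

Whichever file I pick becomes my definition of correct. All later plasmid checks refer back to it, so an error already in that file will be invisible unless I consult separate data.

For this gene the files disagree. RefSeq has three additional bases around codon 614, probably from misassembly. Its protein is full length and nearly identical, but is missing a cysteine and expresses far worse. A lost disulfide might explain that, though it's untested. Taking the convenient route would give me a weak band that I'd blame on the rhesus virus.

I'll use the long-read version. Before ordering, I'll line up both translations with Epstein-Barr gH and a few other homologues and read every mismatch. Near 614, my design should retain the cysteine and have neither the extra residue nor the new proline.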